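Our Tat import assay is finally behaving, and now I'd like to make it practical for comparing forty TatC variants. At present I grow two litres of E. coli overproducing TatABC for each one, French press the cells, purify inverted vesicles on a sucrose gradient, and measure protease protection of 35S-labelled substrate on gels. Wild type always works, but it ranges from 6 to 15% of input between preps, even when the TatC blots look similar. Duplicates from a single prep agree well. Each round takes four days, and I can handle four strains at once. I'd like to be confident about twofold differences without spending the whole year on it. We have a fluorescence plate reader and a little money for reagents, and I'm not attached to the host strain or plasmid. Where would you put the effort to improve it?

I'd put the effort into small, parallel membrane preps and a plate-based transport readout. Your duplicates agree, so the noise lies between preps, and independent cultures will buy more confidence than extra gel lanes.

First, drop the gradient. Grow 50 to 100 ml cultures, make spheroplasts, sonicate under fixed conditions, clear debris and pellet the membranes. Wash once and freeze single-use aliquots in 250 mM sucrose. Twelve per batch is realistic if your rotor allows. Use a tat deletion host with tatABC on one tightly regulated, modest-copy plasmid, and standardise induction and harvest density. Heavy overproduction can make membranes leaky and conceal partial defects.

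Spend the money on split NanoLuc. Put HiBiT on the substrate's C terminus and express periplasm-targeted LgBiT so that it ends up inside inverted vesicles, ideally membrane-tethered for retention. The inactive competitor peptide DrkBiT suppresses signal from external LgBiT. This approach is established for Sec, but allow a few weeks to validate it against your gels, using twin-lysine substrate, uncoupler and Tat-free membranes. Compare initial rates, because endpoints can hide slow variants.

Your variation despite similar TatC blots probably reflects energisation or the proportion of sealed, inverted vesicles. Measure ACMA quenching for every prep and reject poor ones against a preset threshold. Load equal membrane protein, check total LgBiT after detergent lysis, and report TatC abundance separately.

Before committing, make six independent wild-type preps across three days. With a coefficient of variation around 25%, four preps per variant should resolve most twofold differences. Include two wild types per batch, randomise the variants, analyse log ratios to wild type and confirm hits independently. That is about sixteen batches, or two to three months.

Meanwhile, screen all forty for growth on 2% SDS and export of a Tat reporter. SDS growth needs little activity, so it mainly identifies dead variants that need no detailed kinetics. If luminescence proves troublesome, keep the radiolabel with the small preps, which provide most of the time saving anyway.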